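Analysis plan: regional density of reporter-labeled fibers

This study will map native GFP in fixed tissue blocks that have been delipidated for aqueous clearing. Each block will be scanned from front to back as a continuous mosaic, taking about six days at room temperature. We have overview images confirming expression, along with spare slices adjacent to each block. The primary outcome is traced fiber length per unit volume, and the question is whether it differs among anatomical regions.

Rationale. Position in the mosaic is tied to acquisition time. GFP dims through both illumination and standing, so direct comparison could make posterior regions appear fiber-poor, even at low laser power. We will limit this loss by maintaining 1% (w/w) EDTP (Quadrol) from index matching through the final tile.

Preparation. The medium will contain, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water. We will record its pH and refractive index. Blocks will remain in it at 25 °C, protected from light and with daily changes, until transparent. We will initially allow at least a day for millimeter thicknesses, although that timing is unvalidated. Blocks will then be mounted in 2% agarose made in this medium and set at 4 °C. The imaging bath will also contain 1% EDTP to prevent washout.

Pilot. The mechanism is unknown, and the benefit over days is poorly quantified. Before any block is committed, adjacent slices will therefore undergo the full schedule in medium with EDTP, without it, or without it but adjusted to the same pH. The last condition tests whether alkalinity explains any gain. Some fields will receive the planned exposure, while others will be recorded only at the beginning and end to isolate storage fading. Dimensions will be measured before and after treatment.

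Calculation. For each field, retention = (final signal − final background) / (initial signal − initial background). Initial readings will follow equilibration, which takes 30–60 minutes in 200 µm slices. EDTP can add nearly half again to cleared-tissue brightness, so an earlier baseline could conceal real loss.

Main analysis. Exposure will be kept low because protection is incomplete. After each mosaic, we will repeat the first tile and compare both intensity and traced length. Regions will be compared within specimens, and differences that the measured decline could explain will be reported as unresolved.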